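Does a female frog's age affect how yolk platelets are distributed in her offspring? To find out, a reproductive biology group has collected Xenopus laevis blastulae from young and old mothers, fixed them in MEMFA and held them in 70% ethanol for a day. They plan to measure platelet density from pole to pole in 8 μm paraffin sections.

Small specimens usually get about 30 minutes of xylene to avoid brittleness, but that rule ignores composition. Wax enters properly only where xylene has displaced alcohol. If packed yolk slows that exchange, brief clearing leaves the platelets unsupported, so yolk calls for more time. After an hour each in absolute ethanol and isopropanol, **clear in xylene for 12–16 hours**, then infiltrate with paraffin for one hour at 65°C. The mechanism is untested and the reported improvement is qualitative, so confirm on spare embryos that the vegetal yolk stays in place.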